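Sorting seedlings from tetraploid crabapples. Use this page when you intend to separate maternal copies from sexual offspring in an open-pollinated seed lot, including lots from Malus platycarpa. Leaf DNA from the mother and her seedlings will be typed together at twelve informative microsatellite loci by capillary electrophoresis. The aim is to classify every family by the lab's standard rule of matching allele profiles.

Some tetraploid apples need their own match baseline when low-coverage sequence calls are compared with a deep library, because genotyping error can make even the mother's DNA fail. Here mother and seedlings are typed by the same fragment-length assay. There is no comparison of shallow and deep sequencing, so the standard rule applies.

1. Run the usual size standard, reference sample and water blank, because sizing shifts and contamination can create false differences.

2. Score the mother and seedlings with the same allele bins, so that equal fragments receive equal names. Record presence or absence, since peak height is an uncertain guide to dosage in tetraploids.

3. Repeat weak profiles and single-locus differences, because one poor amplification should not decide a seedling's class.

4. Compare each complete profile with the mother's, since a clone should retain her alleles and gain none. Record full matches as putative clones, and record seedlings with reproducible differences at several loci as non-clonal, using the same rule for every family.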